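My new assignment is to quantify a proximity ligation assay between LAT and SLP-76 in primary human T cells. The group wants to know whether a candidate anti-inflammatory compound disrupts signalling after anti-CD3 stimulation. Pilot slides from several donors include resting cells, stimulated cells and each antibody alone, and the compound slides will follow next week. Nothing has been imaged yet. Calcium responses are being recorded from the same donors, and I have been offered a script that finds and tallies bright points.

Stimulation draws LAT and SLP-76 into microclusters, and that affects what I should measure. Crowded amplification products might merge, leaving a larger spot that the script still scores as one. An unchanged tally could then hide increased association. With STIM1 and Orai1, some labs see more spots and others mainly see bigger ones. Neither the disagreement nor the merging explanation has been tested, so I cannot assume either outcome in T cells.

The key job is to let our pilot controls decide among count, area and intensity before the compound slides arrive. These settings are reasonable starting points rather than validated rules.

1. I will confirm that compared slides are processed together with equal amplification times, because amplification also changes spot size.
2. I will collect unsaturated confocal images with several pixels across the smallest spot, choosing planes the same way throughout. Projections could fuse spots from different depths.
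3. I will trace cells in transmitted light and subtract background from the assay channel.
4. I will derive a single threshold for each experiment from the single-antibody slides and verify that resting spots remain. Thresholding each image automatically would distort area.
5. I will run Analyze Particles in Fiji on each cell, with a minimum size to reject noise. Watershed, circularity limits and a tight maximum stay off, since they would break up or remove enlarged spots.
6. I will export count, total positive area and integrated intensity. Mean spot area in µm² is total area divided by count, and is undefined for empty cells.
7. I will commit to the measure that separates stimulated from resting pilot cells most reproducibly across donors, including count if it performs best.
8. I will calculate each donor's stimulation response with vehicle and with compound, then compare those responses.

Before reporting, I will see whether area and intensity move together, whether slightly different thresholds give the same answer, and whether the calcium recordings support it. The pilot will tell me what effect size to expect. Area will be described as relative proximity, since it cannot give a number of complexes.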